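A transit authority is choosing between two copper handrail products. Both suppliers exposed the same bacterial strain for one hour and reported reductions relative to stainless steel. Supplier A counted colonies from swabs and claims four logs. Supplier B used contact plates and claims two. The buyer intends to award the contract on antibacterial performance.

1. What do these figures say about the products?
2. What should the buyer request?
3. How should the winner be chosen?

1. Copper can yield 100–1,000 times more colonies by contact than by swab, whereas steel yields similar counts, probably because copper-injured cells survive only the gentler transfer. Sampling alone could thus explain A's two-log lead.
2. The buyer should request both methods on separate, equal areas of each product and steel, under identical conditions. The discrepancy varies between products, so a borrowed correction will not do.
3. The buyer should rank products by mean log10(steel count) − mean log10(copper count) within each method, never pooling them. Reductions based on blank plates are lower bounds.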